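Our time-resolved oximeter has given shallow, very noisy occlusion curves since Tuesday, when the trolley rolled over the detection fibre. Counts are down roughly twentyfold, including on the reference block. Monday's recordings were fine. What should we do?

The detection fibre is almost certainly crushed and needs replacing. The loss on the reference block puts the fault in the instrument, and twentyfold fewer photons means about four to five times the relative shot noise, with background counts probably flattening the curves.

First, with the lasers and detector off, clean and reseat both ends, since the trolley may have tugged a connector loose. If block counts stay low, swap in a spare fibre at Monday's settings. Restored counts confirm the break. If they don't recover, ask the manufacturer to check the detector coupling and source output. Stop using the fibre if its jacket is split, because room light can overload the detector.

Order a replacement of the same length, diameter, numerical aperture and connector, and ask about a loan meanwhile. Once it is fitted and the system is warm, record a new instrument response function, because the fibre affects both delay and pulse width. Check that the block's absorption and scattering match earlier values within your usual variation, then try one volunteer occlusion.

Exclude recordings made since the accident and rebook those participants if you can. Extra laser power or longer integration won't make a damaged fibre trustworthy. Route the new one off the floor, and buy a spare if the budget allows.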